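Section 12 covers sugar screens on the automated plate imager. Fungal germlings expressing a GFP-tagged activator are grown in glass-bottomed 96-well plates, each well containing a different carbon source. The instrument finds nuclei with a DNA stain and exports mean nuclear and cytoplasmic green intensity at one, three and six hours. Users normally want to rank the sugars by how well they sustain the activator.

1. Treat the exported ranking as provisional. GFP can survive destruction of the activator and may remain nuclear, so even a high nuclear-to-cytoplasmic ratio can conceal a loss.
2. Grow matching wells for every sugar you intend to rank, and freeze pooled biomass at each read. Degradation may differ with both sugar and time.
3. Extract cold with protease inhibitors, alongside a stable fusion, to help recognize damage caused by handling.
4. Run an anti-GFP Western blot with about 20 µg per lane, retaining the 27 kDa region. This is the decisive step, because it separates the fusion from free GFP. Untagged and lightly loaded GFP-only controls identify the bands.
5. Divide the unsaturated full-length signal by the total of all GFP-specific bands. Where this stays high, keep the imager's ranking. Otherwise, rank by loading-normalized full-length signal, using nuclear fractions for nuclear amounts.
6. Label unblotted conditions "nuclear GFP fluorescence, intact activator undetermined." The size of the bias is unknown and depends on the fusion, so no standard correction applies.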